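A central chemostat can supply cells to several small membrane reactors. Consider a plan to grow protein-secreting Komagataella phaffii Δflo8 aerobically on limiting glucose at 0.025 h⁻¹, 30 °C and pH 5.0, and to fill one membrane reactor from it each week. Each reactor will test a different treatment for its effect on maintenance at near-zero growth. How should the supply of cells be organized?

A steady source does not guarantee equivalent cells from week to week. When this strain passes directly from chemostat to retentostat, an 18-day hold gives nearly twice the maintenance of a 12-day hold, with lower viability and biomass yield. The size after transfer between vessels is uncertain, but weekly filling would tie each treatment to a different culture history. Schedule the transfer in advance for about chemostat day 12, confirm steady state, and fill all the reactors together. If they must run in succession, start a fresh chemostat for each and draw from it at that same duration.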